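Beside a hatchling flatworm's brain, where ovaries will form, many cells express the germ cell marker *nanos* but lack a second one, *piwi-1*. They are probably ordinary body cells, and they inflate the count. Where testes form, the two markers agree.

In mouse marrow grown with the factor FLT3L, the usual markers for a class of dendritic cell also select precursors, whose heavy antigen uptake gets attributed to dendritic cells. In both cases, what a label selects depends on which cells are nearby.

**Practice problem**

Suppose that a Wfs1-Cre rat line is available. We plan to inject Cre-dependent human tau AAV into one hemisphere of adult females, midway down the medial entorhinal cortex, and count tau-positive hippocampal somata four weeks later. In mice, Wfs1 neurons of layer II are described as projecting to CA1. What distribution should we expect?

One gene is defining a population in a new species and location, where other cells may share it and add their own properties.

| Part | Flatworm | Marrow | Rat |
|---|---|---|---|
| Selector | *nanos* | Surface markers | Wfs1-Cre |
| Extra cells | Probably body cells | Precursors | Possibly dentate-projecting neurons |
| Error | Inflated count | Overstated uptake | Assuming the dentate is spared |

**What is known.** Even in mice, Wfs1-Cre does not guarantee CA1 selectivity. At AP −4.85, ML +3.45 mm, DV −3.3 sends tau selectively to CA1, whereas −3.7 gives dentate spread and weaker CA1 labelling. Recruitment of stellate cells is an unproven explanation.

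**What to predict and do.** Suspect dentate spread in these rats, but do not borrow mouse coordinates. A second stain can correct a count, but cannot redirect tau, so calibrate first. Inject a Cre-dependent reporter at the planned site and a more dorsal one, co-stain for Wfs1 and reelin, and base each prediction on whether axons reach CA1 stratum lacunosum or the dentate molecular layer.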